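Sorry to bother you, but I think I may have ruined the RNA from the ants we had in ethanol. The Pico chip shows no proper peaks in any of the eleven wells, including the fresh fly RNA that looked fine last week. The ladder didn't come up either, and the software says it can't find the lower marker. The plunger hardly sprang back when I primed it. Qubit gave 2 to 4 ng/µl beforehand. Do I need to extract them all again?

No, don't extract again. With the ladder, marker and fly control all missing, the chip run failed, and it tells you nothing about your RNA. Even completely degraded samples would show the marker.

The sluggish plunger points to a leak during priming, so the channels probably never filled with gel. Tighten the syringe, and clean or replace the gasket if it is clogged or cracked. Check that the base plate is at position C, the clip is in the top position and the lid clicks shut. When you prime from 1 ml for 30 seconds, the plunger should jump back to at least 0.3 ml on release. If it doesn't, replace the syringe.

Then run a new chip with just the ladder, the fly RNA and one or two ant samples, putting marker in every sample and ladder well. Use fresh gel-dye mix at room temperature, and remember the conditioning solution. If priming feels right but the run is still blank, check that the dye and marker are in date, clean the electrodes and run the instrument diagnostics.

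Your 2 to 4 ng/µl suits the Pico chip, so 1 µl each is enough. Keep the rest at −80 °C. When you do get traces, don't be alarmed by a single main ribosomal peak or a low RIN, because insect 28S commonly splits on heating and runs with the 18S.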